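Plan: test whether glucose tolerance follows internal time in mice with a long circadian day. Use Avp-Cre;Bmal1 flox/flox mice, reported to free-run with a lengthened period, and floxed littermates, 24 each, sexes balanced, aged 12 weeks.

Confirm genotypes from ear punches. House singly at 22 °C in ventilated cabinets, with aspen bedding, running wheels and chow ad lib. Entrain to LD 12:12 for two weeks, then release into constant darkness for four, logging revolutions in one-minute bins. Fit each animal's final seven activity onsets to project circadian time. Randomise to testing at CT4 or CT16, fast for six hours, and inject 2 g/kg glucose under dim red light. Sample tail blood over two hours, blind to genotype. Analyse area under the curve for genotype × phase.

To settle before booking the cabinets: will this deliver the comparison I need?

The longer day is the obvious complication, so I'll size that first. If mutants run at roughly 25 hours and controls at 23.7, a six-hour fast covers about 5.8 and 6.1 circadian hours respectively. That difference is negligible against a twelve-hour contrast. The genotypes will drift more than a day apart over four weeks, but individual projections handle this, at the cost of testing around the clock. Brief, properly dim red light is unlikely to shift phase much during the test.

I am less comfortable with what activity onset will mean by then. Deleting Bmal1 in vasopressin neurons disables the clock in cells that help hold the suprachiasmatic network together. The long period may therefore come with looser coupling between the components timing the start and end of activity. As a rough illustration, if these separate by only twenty minutes per cycle, four weeks adds nine hours to the active phase. A twelve-hour bout becomes twenty-one, leaving almost no rest interval from which to identify an onset.

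The plan fits the final seven onsets, exactly when this deterioration would be greatest. An hour of random error would be tolerable, but choosing the wrong bout could misplace the test by many hours. Even with a tidy fit, CT4 could fall during rest in controls and during running in mutants. A flattened glucose difference would then produce a genotype × phase interaction without showing whether tolerance follows internal time. Excluding unscorable animals would shrink groups of twelve and select the mildest mutants.

I think this is a substantial risk, though I cannot say how many mice it would affect. Before booking the full study, I would record a few mutants and littermates through four weeks of darkness, tracking onset clarity and activity duration. I would then test both genotypes within the window where mutants retain a distinct rest phase, probably the first week or two, keeping everything else as planned.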